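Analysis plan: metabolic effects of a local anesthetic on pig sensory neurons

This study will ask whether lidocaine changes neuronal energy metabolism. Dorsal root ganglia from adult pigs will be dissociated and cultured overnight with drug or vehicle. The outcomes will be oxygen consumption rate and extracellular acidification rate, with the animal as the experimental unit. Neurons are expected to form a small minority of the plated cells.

Attribution will rest on neuron-depleted wells, as cell abundance can mislead. Comparable adult rat cultures, maintained overnight with cytosine arabinoside, retain little of either rate after depletion, despite being about nine-tenths non-neuronal. This may reflect the greater size of neurons, or reduced activity of the other cells once neurons are gone. We will test whether pig cultures follow that pattern.

Shortly after plating, three wells per animal and condition will be washed repeatedly with medium to remove neurons. Depleted and mixed wells will be assayed on one plate the next day and counted after NeuN and DAPI staining.

For each outcome and condition, the depleted-well rate will be rescaled to the mixed well's non-neuronal cell number and expressed as a fraction of the mixed-well rate. Primary comparisons will use rates per total nuclei, after checking that neuronal proportions are similar.

If the non-neuronal fraction could account for the lidocaine effect, we will report that effect for the culture as a whole. Otherwise, we will continue the neuronal study without purification.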